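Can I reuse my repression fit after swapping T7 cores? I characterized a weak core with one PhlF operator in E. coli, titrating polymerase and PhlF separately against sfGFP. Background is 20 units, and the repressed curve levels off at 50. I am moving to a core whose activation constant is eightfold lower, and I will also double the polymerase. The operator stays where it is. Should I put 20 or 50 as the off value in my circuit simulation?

Use neither. Expect about 500. The 30 units above background are leak that more PhlF will not remove, and they scale with x = T/K_A, polymerase level divided by activation constant. Your changes raise x sixteenfold, giving 20 + 16 × 30. Either constant would greatly exaggerate your fold repression.

Simulate G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is the calibrated PhlF level. Take background β, maximum α and a freely fitted m from the polymerase titration. Refit your PhlF curve for K_R and n, with δ = 30/x at the original drive. Those three carry over while the repressor, operator arrangement and polymerase type stay the same.

Check first that PhlF was still rising along your plateau, since inducer saturation can imitate a floor. Also measure both constructs without polymerase, because host promoter activity belongs in β and will not scale.

Finally, measure the new core fully repressed at both polymerase levels, as scaling with polymerase has less support than scaling with core. Floor minus background against x should form a line through the origin.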